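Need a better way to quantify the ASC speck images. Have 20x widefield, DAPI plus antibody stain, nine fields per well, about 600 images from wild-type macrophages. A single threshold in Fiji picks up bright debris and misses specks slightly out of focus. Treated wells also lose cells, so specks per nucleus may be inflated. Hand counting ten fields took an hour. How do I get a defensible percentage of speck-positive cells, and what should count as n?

I'll score cells rather than count spots, using CellProfiler to segment nuclei, expand them into cell regions and call each cell positive if it contains at least one speck. A top-hat filter slightly wider than a speck, or Laplacian of Gaussian detection at two or three scales, should recover the softer ones. Filtering by size, roundness and local contrast will remove most debris. If it doesn't, I'll train an ilastik classifier on specks, debris and background.

I'll tune on a few images, freeze the settings and validate against about ten fresh fields counted blind across conditions, reporting precision and recall. Unstimulated wells will give the false positive rate, and badly focused fields get excluded by a fixed rule.

The result is positive cells divided by all scored cells, with cell-free specks tallied separately. Cell loss can bias this either way, since the cells that detach are often those with specks, so I'll also report nuclei per field relative to untreated wells. Next time, 20 to 50 µM VX-765 before stimulation should limit pyroptosis while leaving specks intact, and a short z-stack will help with focus.

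My n is the number of independent macrophage preparations, ideally from at least three mice. I'll pool the nine fields, average replicate wells and compare treatments paired by mouse. If everything came from one preparation, n is one.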